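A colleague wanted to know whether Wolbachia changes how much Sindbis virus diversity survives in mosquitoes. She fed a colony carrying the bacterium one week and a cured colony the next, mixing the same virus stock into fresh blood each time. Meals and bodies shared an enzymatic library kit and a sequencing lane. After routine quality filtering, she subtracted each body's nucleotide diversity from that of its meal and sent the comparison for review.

This subtraction could credit Wolbachia with a difference between blood batches. Some meals carry extra low-frequency G>U calls, probably from oxidation, which inflate starting diversity. Enzymatic preparation and a shared lane offer no protection.

She should compare all twelve substitution types across both meals and the bodies, at equal depth and in genome orientation. Each X>Y rate is the Y count at consensus X positions divided by their summed depth. Support for this artifact is thin, so she should act only if a meal shows excess G>U, replacing it with an unaffected meal or the sequenced stock.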